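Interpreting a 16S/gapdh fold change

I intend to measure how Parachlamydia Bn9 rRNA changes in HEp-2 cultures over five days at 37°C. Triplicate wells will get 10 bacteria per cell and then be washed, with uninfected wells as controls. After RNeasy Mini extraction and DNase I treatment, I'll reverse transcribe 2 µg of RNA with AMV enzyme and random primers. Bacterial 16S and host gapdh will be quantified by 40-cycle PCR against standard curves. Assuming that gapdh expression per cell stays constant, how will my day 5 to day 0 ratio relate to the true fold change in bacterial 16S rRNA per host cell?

Let's write down what we measure: 16S signal divided by gapdh signal on day 5, over the same quotient on day 0. Each signal is the true RNA amount multiplied by its recovery and reverse transcription efficiency. Those factors can differ between targets and still cancel, provided they are similar on both days. Random primers copy both RNAs, and the standard curves allow for different PCR efficiencies. Fixing the input at 2 µg changes how many cells we sample, but that cancels too.

Now we should ask whether surviving genomic DNA could be counted as RNA, since 16S has no intron to distinguish the two. A bacterium carries only a few copies of the gene but roughly hundreds to thousands of ribosomes. The column and DNase then remove most of that DNA. To shift our result by even 10%, DNA would have to supply about a tenth of the signal on one day, whereas we would expect well under 1%. Abundant gapdh message similarly outweighs residual host DNA, including pseudogenes. Only a near-total loss of bacterial RNA would make this background important, and a reaction without reverse transcriptase would reveal it.

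We might also wonder whether the tougher infectious particles on day 0 release their RNA less readily than replicating forms, inflating the increase. A twofold error would require us to recover only half as much from them. With guanidinium lysis, the usual reducing agent and thorough homogenisation, a smaller difference is more likely.

So we should expect your ratio to approximate the true fold change in 16S rRNA per host cell, provided both samples fall within the standard curves. It is an average over all harvested cells, with attached as well as internalised bacteria in the baseline. Because HEp-2 cells divide, a ratio of one can still mean that bacterial rRNA per well has increased.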